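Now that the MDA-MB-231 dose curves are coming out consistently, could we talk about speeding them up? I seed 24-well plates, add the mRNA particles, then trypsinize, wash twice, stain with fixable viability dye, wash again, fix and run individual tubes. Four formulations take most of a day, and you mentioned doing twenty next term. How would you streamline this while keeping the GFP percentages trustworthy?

I'd move the whole assay into 96-well plates and acquire with a plate sampler. Tube handling and washes are probably taking most of your day. Twenty formulations at six doses in duplicate make 240 wells, which fit on four plates with controls, or five if you avoid the edges.

Seed about 8,000 to 10,000 cells per well in 100 µL the day before, aiming for your current confluence. Prepare dilutions in a separate plate and dose with a multichannel. Keep both mRNA concentration and mRNA per cell as close as possible to your current conditions, since either can shift the curve.

At harvest, move the medium to a V-bottom plate to retain floating cells, rinse with PBS, and detach with 30 µL TrypLE for about five minutes. Pool with the saved medium, spin at 400 g for five minutes, and resuspend in 100 µL PBS with 2% serum, 2 mM EDTA and 0.1 to 0.5 µg/mL DAPI. You can then run without further washing or fixation. Stagger the plates and mix before sampling, aiming for 3,000 to 5,000 live singlets per well.

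If you can't acquire that day, keep the fixable dye, but use one PBS wash, stain, wash once and fix in the plate, then exchange into buffer. Without a sampler, still process in plates and transfer to cluster tubes at the end. Another good option is to screen all twenty at two or three doses below saturation, saving full curves for the best five. A plate imager with Hoechst also works for ranking, with flow to confirm the winners.

Before switching, run two familiar formulations through both protocols on two days, looking for matching EC50s and GFP percentages within your usual variation. Compare scatter with untreated cells too, since lipid particles can create damaged cells with low forward scatter that barely express and may pass a fixable dye, lowering your percentage. If they appear, gate and report them separately, and check your chosen dye against propidium iodide and Annexin V on unfixed, treated cells in calcium-containing buffer without EDTA. If scatter is unchanged and the stains agree, ordinary gating is fine.

Put untreated cells and a reference formulation on every plate, and track GFP intensity and cell recovery, since percentages hide saturation and cell loss. For the real screen, repeats on separate days are worth more than extra replicate wells.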